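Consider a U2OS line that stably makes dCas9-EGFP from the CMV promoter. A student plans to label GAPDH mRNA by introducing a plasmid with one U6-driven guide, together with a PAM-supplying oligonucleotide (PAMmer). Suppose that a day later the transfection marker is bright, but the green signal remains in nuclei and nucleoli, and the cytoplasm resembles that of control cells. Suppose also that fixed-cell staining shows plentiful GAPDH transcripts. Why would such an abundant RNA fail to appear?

Raise the number of guide cassettes before concluding that the spacer is faulty. In this line, the supply of guide can limit how much dCas9 reaches the cytoplasm, so a usable spacer can look inactive even against an abundant message. As cassette number increases, the cytoplasm-to-nucleus fluorescence ratio rises and nucleolar signal declines.

The mechanism is less certain than the effect. Probably one cassette loads too little dCas9 to label the transcript. Additional guide might also release the protein from nucleoli without any target binding, which is why movement alone does not establish labeling.

First, assemble three or six tandem copies of the existing cassette on a plasmid that also expresses mCherry. The repetitive construct takes some effort, and six copies is not a proven optimum. Second, prepare a one-copy version for comparison and a non-targeting counterpart for each copy number. Third, transfect each with PAMmer, using 500 ng total plasmid per well of a 24-well plate. Fourth, image at 24 hours and quantify both the ratio and absolute cytoplasmic intensity in mCherry-positive cells.

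A shift that is just as large with the non-targeting counterpart should be read as nonspecific. No shift in any condition calls for checks of delivery, PAMmer, spacer and dCas9 level. A shift above control should be followed by single-molecule FISH to confirm targeting.

Guide-free cytoplasmic background can be reduced by expressing dCas9 from the inducible TRE3G promoter, with 1.0 μg/mL doxycycline added 12 hours before transfection. This needs a separate stable line and titration, and it should not be assumed to make one cassette sufficient. For bulk relocation with a target as abundant as GAPDH, the existing line is reasonable. The student should keep both the line and the spacer for now, and repeat the experiment with tandem cassettes.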